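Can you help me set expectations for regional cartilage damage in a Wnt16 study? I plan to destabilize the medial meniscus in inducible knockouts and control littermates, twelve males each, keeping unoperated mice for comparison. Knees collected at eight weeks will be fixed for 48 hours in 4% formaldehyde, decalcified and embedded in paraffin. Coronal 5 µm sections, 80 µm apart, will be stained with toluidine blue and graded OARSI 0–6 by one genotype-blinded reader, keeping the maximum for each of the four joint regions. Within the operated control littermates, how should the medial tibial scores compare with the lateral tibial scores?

Destabilizing the medial meniscus lets it displace, concentrating load on the central medial tibial plateau and the opposing femoral condyle. The lateral compartment keeps its meniscal support and is largely spared. Eight weeks is enough for male mice to develop clear mild to moderate lesions.

Could sections 80 µm apart miss the worst damage? They might miss the deepest point of a small lesion, but established medial lesions usually extend over a few hundred micrometres and should appear at several levels. Coronal sections also show both plateaus together, with the same processing and staining, so sampling is unlikely to erase the difference.

As rough estimates, expect medial tibial maxima of 2–4, reflecting clefts and variable erosion, and lateral maxima of 0–1, occasionally 2. Unoperated knees should mostly score 0–1 on both sides. Analyse the two plateaus as paired measurements within each knee.

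Medial tibial scores should be clearly higher than lateral scores, both for the group and in most of the twelve operated controls.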